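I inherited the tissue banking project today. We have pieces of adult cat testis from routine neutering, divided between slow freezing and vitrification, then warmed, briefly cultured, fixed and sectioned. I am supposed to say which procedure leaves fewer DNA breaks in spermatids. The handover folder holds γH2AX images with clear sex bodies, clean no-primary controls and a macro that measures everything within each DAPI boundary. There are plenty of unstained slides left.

My worry is that those boundaries take in some acrosome. The antibody might bind there, and neither control would tell me. It's only an unverified suspicion from mice, with labs divided over round spermatids, so I need to look in cat tissue myself. I'll add peanut agglutinin and examine individual confocal planes at each stage in normal testis. Wherever the two stains coincide, I'll score DAPI minus the acrosome, widened for measured blur. Other stages keep their full outlines. I'll also compare elongating cells step for step, since remodeling gives them real γH2AX.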